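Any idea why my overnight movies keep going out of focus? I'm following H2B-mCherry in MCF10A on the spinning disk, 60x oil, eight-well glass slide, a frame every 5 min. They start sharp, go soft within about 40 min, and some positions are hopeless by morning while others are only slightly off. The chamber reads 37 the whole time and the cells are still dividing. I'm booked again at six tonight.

My best bet is thermal drift. The chamber sensor can read 37 while the stage and objective are still warming, and oil couples the objective directly to your glass. The differences between positions suggest that the slide may also be settling or flexing.

For tonight, I'd work in this order:

1. Warm everything early. Ask whether the enclosure can be on by three, with the 60x, holder and oil inside. Mount the slide at six, wait 45 to 60 minutes, and only then set the final focus.

2. Use hardware autofocus if you have it (Perfect Focus, Definite Focus or equivalent). Save an offset for each position and confirm that it engages at every position and timepoint, since it can work in live view yet be off during acquisition.

3. Seat the slide flat and clip it down. Check that no gas tubing tugs on it and that the objective clears the holder at the outer wells.

4. Spread oil under all the wells you'll visit, ideally oil made for 37 degrees. Use neighbouring wells and slow the stage, because long, fast moves can thin the oil and break the focus lock.

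To tell these apart, run 40 minutes before leaving, then refocus each position and note the correction. Similar shifts everywhere suggest temperature, while a gradient along the slide suggests seating. If refocusing doesn't restore a sharp image, look for bubbles or missing oil.

Without hardware autofocus, take a stack spanning about 20 µm in 2 µm steps and pick the best planes afterwards, keeping the laser low to spare the cells. Software autofocus on mCherry every few frames also works. If you only need to track nuclei or time mitosis, switch to a 20x dry objective, which is much more forgiving overnight.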